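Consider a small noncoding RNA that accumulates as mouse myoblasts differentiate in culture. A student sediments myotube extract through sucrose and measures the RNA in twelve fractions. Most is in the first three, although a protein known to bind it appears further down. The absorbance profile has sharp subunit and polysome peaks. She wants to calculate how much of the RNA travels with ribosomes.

Begin with what a molecule must do to reach a heavy fraction. It must be bound in the cell, and it must stay bound through dilution, detergent and hours of spinning.

Let b be the share originally bound and s(c) the probability of surviving at formaldehyde concentration c. Let a(c) be the share captured accidentally. With representative extraction, a simple model is:

R(c) = signal at 40S and heavier / total signal ≈ b × s(c) + a(c).

Reading the native result as b assumes that s(0) is one. Sharp absorbance peaks cannot establish this, because they mostly report rRNA. Separation from the binding protein suggests that survival is poor.

Cross-linking raises s, but light fixation may leave it far below one. While R is still climbing, retention may be incomplete. The dose must therefore be chosen on R, accepting broader peaks. Eventually the cells resist lysis, which sets the upper limit. This gives the procedure.

1. Treat cells with 100 µg/mL cycloheximide for 5 minutes and keep it present.
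2. Fix parallel dishes with 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature. Quench with 100 mM glycine and wash cold.
3. Resuspend in hypotonic buffer with 0.5% each of Triton X-100 and deoxycholate. Give five 10-second sonication bursts on ice, which fixed polysomes withstand.
4. Clear, filter at 0.45 µm and separate on 10–50% sucrose.
5. Digest fractions with proteinase K in sarkosyl and EDTA, for an hour at 42°C and another at 55°C. Purify RNA and locate subunits by their rRNAs.
6. Compute R and take the dose where it flattens, or the last that lyses efficiently.

Expect roughly 2%, although that figure rests on a single RNA and cell line.

Finally, a(c) is unknown. Check that eIF3 remains at 40S, an unrelated RNA stays light and the partner follows the target, then seek confirmation by unfixed pulldown. Since neither s nor a is measured, R describes comigration and cannot give absolute occupancy.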